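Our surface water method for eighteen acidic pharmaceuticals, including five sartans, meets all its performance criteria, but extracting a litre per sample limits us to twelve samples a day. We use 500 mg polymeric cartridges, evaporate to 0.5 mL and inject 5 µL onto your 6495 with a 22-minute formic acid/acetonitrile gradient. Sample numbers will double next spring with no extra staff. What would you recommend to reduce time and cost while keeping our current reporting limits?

I'd scale down to 250 mL on 150 or 200 mg cartridges of the same sorbent, keep the 0.5 mL final volume and inject 20 µL. That puts the same 10 mL of sample on column, so reporting limits and matrix load should hold, while loading at 10 mL/min falls from 100 to 25 minutes. Elute with about 6 mL and keep the final extract near 20 to 30% organic, checking early peak shapes and telmisartan solubility. A 24-port manifold and matching evaporator should then cover the doubled workload.

Before buying anything, try injecting 100 µL of centrifuged river water spiked at your reporting limits, if your autosampler allows. On a 6495, direct injection is often realistic at tens of ng/L and saves the most labour, but it loads a hundredth as much sample, so ibuprofen may fail first. For lower limits, online SPE of 1 to 2 mL is attractive if you can fund the hardware.

Also compare 1 mM ammonium fluoride in place of formic acid. On your source, it can raise the positive-mode response of most sartans about tenfold. The other thirteen drugs may gain little, so check signal to noise for all eighteen in spiked extracts, using both polarities and wide acquisition windows. If negative-mode compounds limit you, try 0.01% acetic acid too, as formic acid often suppresses them. Shrink the sample further only as far as the compound with the least margin allows. Keep fluoride unacidified and check column compatibility.

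Leave the gradient alone, since 24 samples plus QCs run overnight. Before spring, verify recovery and reporting limits in your dirtiest water and run about twenty samples both ways.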